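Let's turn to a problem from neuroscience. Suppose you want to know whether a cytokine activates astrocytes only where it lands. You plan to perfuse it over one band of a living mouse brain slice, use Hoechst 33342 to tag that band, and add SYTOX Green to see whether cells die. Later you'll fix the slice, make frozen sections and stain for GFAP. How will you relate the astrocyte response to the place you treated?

Take your picture of the band before you wet the sections. Most of you would reach for blocking buffer first, and in fixed tumor cryosections that sends both of these dyes into every nucleus. The treated band disappears, and everything looks as though it died in culture. That hasn't been established for normal brain, so treat it as a risk to plan around.

Why does it happen? Probably some unbound dye remains and enters cells that are all permeable by then. But bound dye might be moving between nuclei instead. The question is open, so don't count on extra rinses.

Here is your starting recipe. Perfuse 16 micromolar Hoechst during the last two hours of treatment. Follow with 0.5 micromolar SYTOX Green for one hour, rinse, and image the labeled side of the whole slice. Count your dead cells there, since we can't vouch for counts in dry sections. Fix, cryoprotect, and cut consecutive 14 micron sections across the band.

Now carry them to the microscope with nothing on them, and capture the band and the tissue's silhouette. Only afterward do you stain that section, or the next one, for GFAP. Line the pictures up by silhouette, and call the middle of the dry band your delivery site. If you lined them up by GFAP, you'd be assuming your conclusion. This alignment is usable, though I can't quote you its error.

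Would you like to drop the extra session? Then test a spare section, with no nuclear counterstain. Image it dry, wet, and after the entire protocol, at identical settings, alongside a neighbor kept dry. If there's no band to begin with, look into your delivery and processing. If the band holds, you can image everything together, leaving out DAPI, which hides Hoechst. If only the wetted section spreads or fades, you've learned that wetting matters, though not why, and you keep imaging dry.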